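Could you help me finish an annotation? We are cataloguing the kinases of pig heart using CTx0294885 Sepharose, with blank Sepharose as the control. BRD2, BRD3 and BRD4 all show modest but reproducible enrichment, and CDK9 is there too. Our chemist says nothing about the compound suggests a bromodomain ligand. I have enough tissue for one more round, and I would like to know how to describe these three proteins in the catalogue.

List all three as putative direct binders, with indirect capture not excluded. Diverse kinase-inhibitor beads, including yours and VI16743, enrich this trio, and bromodomain binding needs no obvious acetyl-lysine mimic. CDK9 binds such beads anyway, and BRD2 and BRD3 lack BRD4's CDK9-recruiting motif.

Because enrichment alone is not proof, spend your remaining tissue on separate dose series of free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor. The first checks only specificity. Loss with the BET inhibitor, plus retention as CDK9 leaves, supports direct binding. Tracking CDK9 under its selective inhibitor supports indirect capture.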